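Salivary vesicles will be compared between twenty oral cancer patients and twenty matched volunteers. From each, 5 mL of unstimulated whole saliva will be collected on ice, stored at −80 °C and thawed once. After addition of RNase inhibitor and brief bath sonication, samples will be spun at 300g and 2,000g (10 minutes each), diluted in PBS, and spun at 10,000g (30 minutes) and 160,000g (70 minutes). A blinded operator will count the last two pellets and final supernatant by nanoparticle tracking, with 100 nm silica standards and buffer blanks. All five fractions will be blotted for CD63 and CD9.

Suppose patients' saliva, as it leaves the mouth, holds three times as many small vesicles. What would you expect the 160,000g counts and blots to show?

Freezing could rupture some vesicles or aggregate them into earlier pellets, but small vesicles generally tolerate one thaw from −80 °C well. Both groups receive the same handling, so proportional losses cancel. Erasing the difference would require recovery from patients to be only a third of that from volunteers, which one shared thaw is very unlikely to cause.

The patients' 160,000g pellets should therefore give roughly three times the blank-corrected counts, with donor scatter and some narrowing from co-pelleted background particles. Loaded by equal starting saliva volume, their CD63 and CD9 bands should also be clearly stronger, broadly following the counts if marker content per vesicle is similar.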